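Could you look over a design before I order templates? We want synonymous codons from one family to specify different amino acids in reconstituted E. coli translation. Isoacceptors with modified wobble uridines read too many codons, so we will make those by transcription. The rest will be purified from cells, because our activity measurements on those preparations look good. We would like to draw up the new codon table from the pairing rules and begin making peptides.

A table drawn from pairing rules could credit your transcripts with codons that the native tRNAs partly take. A fully modified tRNA can beat an unmodified one even through a mismatch, so replacing only the broad readers leaves an unequal contest.

Order templates for every competing isoacceptor, and run the resulting transcripts on hyperaccurate S12 ribosomes. Those ribosomes help only partly: at the third position they exclude anticodon G opposite A, but let C opposite A through. Watch the A-ending codons most closely.

Before writing the table, give each tRNA its own isotopologue of one amino acid and verify equal amounts of the charged species. Translate a reporter for each codon with about 5 µM of each tRNA for 30 minutes at 37 °C, withholding that free amino acid and its synthetase. A reader's share is its overlap-corrected peak divided by the total for all readers. Give each codon to the winner, then confirm the mass of a peptide combining them, using your final amino acids too. Support comes only from leucine and valine in vitro, and some codons may stay shared.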